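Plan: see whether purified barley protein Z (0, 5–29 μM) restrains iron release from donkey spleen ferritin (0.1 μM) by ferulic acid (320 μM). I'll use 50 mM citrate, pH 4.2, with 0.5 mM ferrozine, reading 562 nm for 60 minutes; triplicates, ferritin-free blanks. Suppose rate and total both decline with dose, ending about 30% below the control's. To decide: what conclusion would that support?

Ferrozine reports Fe(II), so the rise at 562 nm follows iron that has been reduced, has left ferritin and has been captured by the dye. The ferritin-free blanks account for reagent iron and for colour or haze from protein Z and ferulic acid.

The main question is whether protein Z could lower the colour simply by holding released iron away from ferrozine. Only micromolar amounts of iron may be released, so 29 μM protein could matter if it bound iron very tightly. However, ferrozine is a strong Fe(II) chelator and is present at about 17 times the highest protein concentration. Protein Z is a serpin, with no expected high-affinity iron site, and at pH 4.2 its histidines and some of its carboxylates are protonated, which weakens incidental metal binding. It would also be competing with 50 mM citrate. Hiding 30% of the iron this way is implausible. The citrate holds the pH steady across doses too, so the lower signal can reasonably be read as less iron released.

The data would not show how that happens. Protein Z might bind ferulic acid, or associate with ferritin and hinder electron transfer or iron exit. Binding one ferulic acid molecule per protein would remove at most 29 of the 320 μM, or about 9%. If release is roughly proportional to free reductant, depletion alone would need around three well-occupied sites per protein. Separating these possibilities would take binding measurements. The total is also the amount released by 60 minutes, which need not be the final amount unless the curves have levelled off.

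The result would support the conclusion that protein Z restrains iron release from ferritin in this ferulic acid and citrate system in a dose-dependent way, lowering the initial rate and cutting the one-hour yield by about 30% at 29 μM.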